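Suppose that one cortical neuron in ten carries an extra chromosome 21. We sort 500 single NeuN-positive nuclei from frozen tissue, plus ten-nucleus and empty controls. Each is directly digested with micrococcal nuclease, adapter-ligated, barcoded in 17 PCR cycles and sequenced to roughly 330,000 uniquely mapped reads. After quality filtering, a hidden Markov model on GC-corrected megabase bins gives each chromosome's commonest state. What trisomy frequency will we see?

If I imagine this ending with almost no trisomy despite good controls, where would the extra chromosomes have gone? The empty wells test contamination, and the ten-nucleus wells test library preparation and coverage bias. A pool averages only about 2.1 copies of chromosome 21, so neither control shows that I can call three copies in one nucleus.

That points me first to the calling step, since chromosome 21 is small and the model might smooth it away. With 330,000 reads I get roughly 110 per megabase, and about 35 usable bins give roughly 4,000 reads for two copies against 6,000 for three. Counting noise on that total is under 2%, against a 50% gain. Even several times that noise leaves the states well separated, and taking the commonest state tolerates a few bad bins.

Could the nuclease flatten the difference? It has chromatin preferences, but the extra copy should be digested much like the other two, so its fragments still add in proportion. There is no whole-genome preamplification to create large regional distortions, and PCR of many independent fragments averages out over a chromosome once duplicates are removed.

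Then I wonder about selective loss, which the controls also can't see. To turn 10% into 5%, sorting or filtering would have to retain trisomic nuclei about half as often as normal ones. An extra chromosome 21 adds under 1% to nuclear DNA, too little to move a nucleus out of an ordinary gate, and it barely affects genome-wide quality scores. I find that unlikely too.

So I expect to see about 10% trisomy 21, or around 50 nuclei if all 500 pass. If roughly 400 pass, I expect about 40, with sampling putting the observed frequency at roughly 7 to 13%.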